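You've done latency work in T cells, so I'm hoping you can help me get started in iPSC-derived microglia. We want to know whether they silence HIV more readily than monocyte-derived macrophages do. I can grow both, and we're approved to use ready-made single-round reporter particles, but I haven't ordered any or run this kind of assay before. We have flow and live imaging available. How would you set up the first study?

I'd start with a small pilot using a VSV-G-pseudotyped, single-round dual reporter such as HIV-GKO, in which GFP reports the LTR and a constitutive second color marks transduction. With GFP alone, silent and uninfected cells look identical. Favor a marker cassette downstream of the second tat and rev exons, as in GKO, even at the cost of Nef, since one between the exons can deplete Tat and Rev and mimic latency. That may not hold for every construct or in myeloid cells, so ask the supplier how tat/rev RNA compares with the parent virus. Order one lot for the whole study, and ask whether it encodes Vpr, which affects myeloid infection.

Your first hurdle is SAMHD1, which restricts reverse transcription in both cell types. Vpx virus-like particles help considerably, so order those too if your approval covers them, and treat both types alike. Plate about 100,000 cells per well in 24-well plates and try MOIs of 0.3, 1 and 3, with and without Vpx, changing the medium the next morning. Skip polybrene initially, as it can stress these cells. Choose doses giving matched transduction in both types, roughly 5 to 15%, since multiple integrations hide silent copies. Plot the pilot's silent fraction against percent transduced to check how much dose matters in your cells.

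For the comparison, run flow on days 4, 7 and 14, scoring the GFP-negative fraction of live, marker-positive cells, along with GFP intensity. Include untransduced cells of each type, because both are very autofluorescent, plus nevirapine and raltegravir controls for carried-over protein and unintegrated expression. Practice detaching them with Accutase first, since poor recovery can bias the result. Image parallel wells every six to twelve hours to distinguish cells that switch off from those that never switch on or die.

At the end, stimulate for 24 hours with TNF (10 ng/mL) or LPS (100 ng/mL) against vehicle, as reactivation is your best evidence of reversible silencing. The constitutive marker can also go quiet, so check integrated DNA in sorted double negatives. If that marker proves too dim, use a single-color reporter normalized to integrated copies.

Aim for three iPSC lines and three blood donors, treating those as your replicates. Medium is a major confounder, especially serum, so include a shared-medium condition. If a difference emerges, macrophages made from the same iPSC lines will help separate cell identity from genotype and origin.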